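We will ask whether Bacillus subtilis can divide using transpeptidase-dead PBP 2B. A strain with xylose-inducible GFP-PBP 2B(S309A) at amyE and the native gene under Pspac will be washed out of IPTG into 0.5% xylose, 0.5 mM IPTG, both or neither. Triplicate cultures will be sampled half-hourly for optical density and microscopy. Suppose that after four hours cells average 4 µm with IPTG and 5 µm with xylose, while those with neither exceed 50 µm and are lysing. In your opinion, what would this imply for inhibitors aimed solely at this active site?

I start with what a depletion experiment was designed for: a protein with one essential job, expressed from a promoter that shuts off well enough for growth to dilute it below need. PBP 2B only partly fits. It is both an enzyme and a structural member of the divisome, and those jobs might require different amounts of protein. Pspac also leaks.

Could leaked wild-type protein explain the xylose result? Cells given neither inducer exceed 50 µm and lyse, so leakage plus carry-over cannot support division alone, and xylose should not induce Pspac. That leaves a subtler possibility, in which the mutant supplies the scaffold while a trace of wild type does the chemistry. But that trace would have to compete with abundant mutant for places at the septum and still sustain nearly normal division after several doublings. I can't strictly exclude this, but I think it unlikely, especially as B. subtilis has other transpeptidases that could do the cross-linking. Replacing the native gene with S309A would close the gap.

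I also wonder whether a mutation fairly represents a drug. An inhibitor-bound protein could jam the divisome in a way that the alanine mutant does not. That would require an additional effect of a particular compound, however, and nothing here suggests it would follow from simply blocking catalysis.

So I read 5 µm against 4 µm as nearly complete rescue: the cells need the PBP 2B protein, but can largely do without its transpeptidase activity. An inhibitor that solely silences this active site would probably cause slight elongation and be a poor antibacterial on its own in B. subtilis under these conditions. Effective inhibition would probably require also hitting whichever PBP supplies the missing cross-links, which I would look for by deleting candidates in the S309A background.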